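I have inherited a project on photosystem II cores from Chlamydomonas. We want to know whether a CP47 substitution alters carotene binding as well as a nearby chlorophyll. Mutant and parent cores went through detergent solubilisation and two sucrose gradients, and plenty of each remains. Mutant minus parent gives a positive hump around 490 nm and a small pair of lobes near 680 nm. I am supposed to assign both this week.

I cannot call that hump extra integral carotene yet. More loose carotenoid in the mutant sample would look the same. HPLC would count both pools together, and replicates could simply repeat a strain's carryover. I need to see what survives further purification.

I will record both spectra, dilute the samples twofold with sucrose-free buffer, and spin them in parallel through fresh 10–30% sucrose gradients with 0.05% dodecyl maltoside. Anything harsher might strip integral pigments. After remeasuring the same oligomeric band, I will divide each baseline-corrected spectrum by its 550–750 nm area, multiply by its chlorophyll count, and overlay the differences from the two stages.

If the hump disappears and the red lobes stay put, it was loose pigment. If it only shrinks, I will spin again. If the lobes change too, I must consider damage or free chlorophyll. A stable hump larger than the scatter among parent preparations deserves pigment analysis. Support for this check is thin and comes from cyanobacterial photosystem I, so I will watch those lobes closely.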